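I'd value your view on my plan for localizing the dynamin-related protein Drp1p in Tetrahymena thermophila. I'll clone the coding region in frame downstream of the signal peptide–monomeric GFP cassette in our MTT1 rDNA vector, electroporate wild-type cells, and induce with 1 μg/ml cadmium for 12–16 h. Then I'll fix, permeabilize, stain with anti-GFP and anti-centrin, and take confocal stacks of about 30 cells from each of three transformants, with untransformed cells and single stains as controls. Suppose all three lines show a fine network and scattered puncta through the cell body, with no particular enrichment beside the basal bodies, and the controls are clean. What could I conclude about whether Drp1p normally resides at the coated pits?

An N-terminal signal peptide directs the ribosome to the endoplasmic reticulum and feeds the following chain into the lumen. Your cassette would therefore carry both GFP and Drp1p into the secretory pathway. Dynamin-related proteins, though, are made in the cytosol and assemble on the cytosolic face of membranes, so your fusion would be on the wrong side to reach its partners at the pits.

That fits the images. The fine network is probably ER, and the puncta could be secretory compartments or aggregates. Three matching lines and clean controls show that the staining is reproducible and specific to the fusion, but all three share the same misrouting. I might otherwise wonder about GFP's bulk or MTT1 overexpression, but a smaller tag or less cadmium would still leave the protein in the lumen.

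So you could conclude nothing about whether native Drp1p resides at coated pits. I would rebuild the fusion without the signal peptide, induce modestly or tag the endogenous locus, and look again for puncta beside the centrin-stained basal bodies.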